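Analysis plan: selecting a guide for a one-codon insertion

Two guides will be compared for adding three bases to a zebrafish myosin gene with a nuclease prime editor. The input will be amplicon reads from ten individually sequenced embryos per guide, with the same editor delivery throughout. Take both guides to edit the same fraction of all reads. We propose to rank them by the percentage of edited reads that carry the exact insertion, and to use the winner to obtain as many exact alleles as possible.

Ranking by precision, the exact share of edited reads, is the usual approach, and it can mislead when guides differ in how much they edit overall. A guide that merely makes fewer faulty products scores higher without supplying more correct ones. An abasic spacer in a springRNA does this in zebrafish embryos, reducing scaffold insertions while exact insertions show no appreciable rise.

Here the two guides edit the same fraction of all reads. Yield, the exact share of all reads, equals precision multiplied by that fraction. With the multiplier shared, the more precise guide really does give more exact insertions, and the proposed ranking stands.

1. Apply the same quality filters and alignment settings to every embryo, so that processing favours neither guide.

2. Classify each retained read as unedited, exact, scaffold-containing or otherwise altered. An exact read must have the intended three bases and intact sequence on both sides.

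3. Sum the last three classes to obtain edited reads. Scaffold-containing reads count as faulty even when they include the intended codon.

4. Express exact and edited counts as fractions of each embryo's total reads. This prevents deeply sequenced embryos from dominating the comparison.

5. Calculate each guide's precision as its mean exact fraction divided by its mean edited fraction. Report the common edited fraction beside it, so readers can see why the ranking is valid.

6. Calculate the ratio of the two precisions, with a confidence interval obtained by resampling embryos. Embryos are the replicates, since reads from one animal share an injection. With equal edited fractions, this ratio also estimates the fold difference in exact insertions.

7. Plot the individual embryos to show the spread within each group.

The guide with the higher precision will be used for the production injections.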